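Stressed cells can lose the very signal by which we recognise them.

In fly larval tissue, a reporter of stress signalling can appear only in survivors after a long pulse of genetically triggered killing. Dying cells respond too, as a shorter pulse with recovery reveals, but advanced death probably depletes their reporter.

Some blood analysers recognise neutrophils by an enzyme stored inside them. Even gentle isolation makes these cells release it, so some stain weakly and are recorded as another cell type. In both cases, affected cells remain in the sample but drop out of their category.

**Exercise**

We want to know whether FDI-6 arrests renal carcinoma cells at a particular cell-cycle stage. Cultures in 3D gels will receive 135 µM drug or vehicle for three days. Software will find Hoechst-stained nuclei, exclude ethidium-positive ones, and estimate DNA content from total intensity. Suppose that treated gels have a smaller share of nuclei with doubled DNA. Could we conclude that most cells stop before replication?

**Solution**

Entry into this histogram depends on a signal that treatment may disturb. Hoechst corresponds to the reporter and the enzyme, and the drug to the killing pulse and the isolation. If cells damaged during division lose their staining, the remainder could mimic an earlier arrest. The conclusion is therefore unsupported.

This FDI-6 exposure can leave about half the cells without a visible nucleus, and ethidium may not reveal them. The mechanism is unknown, and unlike in the fly, no schedule is known to avoid the loss.

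Add 2 µM calcein-AM for 30 minutes and segment whole bodies without nuclear seeds, checking transmitted light for faint ones. Segment DNA separately and assign each piece to its body, so that fragments cannot pass as cells with little DNA. Report the fractions with intact, fragmented and undetectable nuclei, and label any histogram with the share of cells that it describes.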